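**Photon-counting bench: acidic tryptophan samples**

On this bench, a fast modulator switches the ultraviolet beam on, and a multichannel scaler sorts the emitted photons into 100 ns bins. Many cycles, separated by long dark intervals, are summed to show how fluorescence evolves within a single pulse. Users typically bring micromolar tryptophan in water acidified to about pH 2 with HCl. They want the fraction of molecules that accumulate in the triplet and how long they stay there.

1. Remake the sample with 40 mM Tris or HEPES, restoring the pH before final dilution. This is the essential step. Otherwise the trace swells from about 0.5 to 10 µs after switch-on and obscures the triplet, probably because excitation gradually alters protonation. Either compound appears to quicken proton exchange, even far from its pKa.
2. Compare several concentrations between 0 and 40 mM at top power, and proceed once the highest ones give matching normalized traces. A downward slope alone proves little, because leftover brightening may merely make it shallower.
3. Keep the beam on for about 1% of each cycle, so that dark states can empty between pulses.
4. Acquire at several powers and include a deoxygenated aliquot, since removing oxygen enlarges the triplet and helps identify it.
5. Fit the traces together, including a radical and a slower dark state so that their decays are not assigned to the triplet. For build-up rate b and decay rate kt, the triplet relaxes at b + kt, its fraction is b/(b + kt) and its lifetime is 1/kt.
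6. Report the time resolution, because these bins cannot resolve a protonated triplet lasting a few tens of nanoseconds.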